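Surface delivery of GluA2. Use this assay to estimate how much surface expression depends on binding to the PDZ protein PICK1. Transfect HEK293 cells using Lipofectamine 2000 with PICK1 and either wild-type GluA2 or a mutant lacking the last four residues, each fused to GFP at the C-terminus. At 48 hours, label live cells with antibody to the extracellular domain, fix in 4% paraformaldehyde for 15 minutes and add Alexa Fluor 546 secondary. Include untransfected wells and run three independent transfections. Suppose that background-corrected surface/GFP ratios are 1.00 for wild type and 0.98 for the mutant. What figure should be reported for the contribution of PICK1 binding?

Your controls cover background staining and transfection variability, but none shows that the wild-type construct binds PICK1. The PICK1 PDZ domain recognises GluA2's final residues, SVKI, together with the free terminal carboxylate. Fusing GFP there removes that carboxylate and makes the motif internal, so binding should be largely or entirely lost. You are very probably comparing two receptors that both lack the interaction, and would get about 1.00 and 0.98 however important PICK1 is.

GFP might also alter assembly or transport generally, but both constructs carry it, so that effect should mostly cancel. The specific problem is that the tag already does what the deletion was meant to do.

You shouldn't report any figure for PICK1's contribution, whether 2% or zero. These data show only that deleting four residues makes little difference in a C-terminal fusion. Remake both constructs with GFP at the extracellular N-terminus, after the signal peptide, or use untagged receptors with a separate stain for total GluA2. Confirm by co-immunoprecipitation that wild type binds PICK1 and the mutant doesn't, then repeat the surface/total measurement with and without PICK1.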